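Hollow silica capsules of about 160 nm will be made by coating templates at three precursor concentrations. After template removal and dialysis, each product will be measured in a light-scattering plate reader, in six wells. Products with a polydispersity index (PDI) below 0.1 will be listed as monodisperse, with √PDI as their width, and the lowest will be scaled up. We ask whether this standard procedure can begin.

Reviewer's comment. The procedure certifies a whole population from a signal supplied mostly by its largest members. Under those circumstances an absence of apparent variation is weak evidence, because minor contributors can be numerous without moving the result.

Silica coating can nucleate small solid beads alongside the shells, and dialysis would retain them. A bead-rich product could thus outscore a clean one containing a few doublets. Polymer vesicles are subject to such reversals between PDIs of 0.08 and 0.13, probably owing to intensity weighting. Whether these capsules are too needs checking before scale-up, and six wells will establish only precision.

I request an amendment, since PDI below 0.1 cannot by itself support "monodisperse", nor √PDI a width. Inspect every product by transmission electron microscopy, which should reveal any beads. Obtain small-angle X-ray patterns from dilute dispersions, covering the first minimum near q = π/R, where R is the mid-wall radius. A narrow product should show several fringes. Fit a hollow-shell model with separate radius and wall distributions and instrumental smearing, then scale up the bead-free product with the lowest fractional spread in radius.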